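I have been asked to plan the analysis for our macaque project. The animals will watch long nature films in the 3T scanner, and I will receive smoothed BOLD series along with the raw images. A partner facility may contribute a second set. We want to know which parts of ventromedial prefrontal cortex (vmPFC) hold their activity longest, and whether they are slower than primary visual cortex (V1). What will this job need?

My instinct is that weak signal just adds white noise, making any long timescale an underestimate. I can't rely on that. In young adult humans watching television, smoothed 3T data show longer vmPFC autocorrelation where temporal signal-to-noise ratio (tSNR) is lower. Labs disagree on this, and for macaques it is something I must check. Susceptibility artifacts might contribute, or truly slow fluctuations might be lowering tSNR.

First I'll compute each voxel's tSNR, dividing its mean before denoising by its temporal standard deviation. Then I'll fit a·exp(−bt) + c to its autocorrelation out to 100 seconds and record where the fit reaches 0.1, flagging any that never get there.

Next I'll plot those times against tSNR for each animal, within each region and across both. A flat plot lets me keep the original map. A rising one means that the low-tSNR estimates may be too short. A consistently falling one, though silent about cause, gives me three more jobs.

I'll regress decay time on tSNR across vmPFC voxels, separately for each facility, and keep the residuals as an adjusted map. If the partner's scans arrive, I'll correlate their adjusted map with ours. Reproducible structure should remain, but artifacts tied to head anatomy could repeat too. Finally, I'll compare vmPFC with V1 in the same animals. In humans, unadjusted vmPFC decay is slower and can vary about twofold between datasets while V1 hardly moves. That contrast leaves tSNR uncontrolled, so I'll also try voxels matched on tSNR, a step of unproven benefit.

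Is adjustment sure to give me the right answer? No. It is workable, but it has not been shown to improve accuracy, and it could erase real differences. So if the slope is negative, I'll present both maps, build our claims on what they share, and list the rest as unresolved.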